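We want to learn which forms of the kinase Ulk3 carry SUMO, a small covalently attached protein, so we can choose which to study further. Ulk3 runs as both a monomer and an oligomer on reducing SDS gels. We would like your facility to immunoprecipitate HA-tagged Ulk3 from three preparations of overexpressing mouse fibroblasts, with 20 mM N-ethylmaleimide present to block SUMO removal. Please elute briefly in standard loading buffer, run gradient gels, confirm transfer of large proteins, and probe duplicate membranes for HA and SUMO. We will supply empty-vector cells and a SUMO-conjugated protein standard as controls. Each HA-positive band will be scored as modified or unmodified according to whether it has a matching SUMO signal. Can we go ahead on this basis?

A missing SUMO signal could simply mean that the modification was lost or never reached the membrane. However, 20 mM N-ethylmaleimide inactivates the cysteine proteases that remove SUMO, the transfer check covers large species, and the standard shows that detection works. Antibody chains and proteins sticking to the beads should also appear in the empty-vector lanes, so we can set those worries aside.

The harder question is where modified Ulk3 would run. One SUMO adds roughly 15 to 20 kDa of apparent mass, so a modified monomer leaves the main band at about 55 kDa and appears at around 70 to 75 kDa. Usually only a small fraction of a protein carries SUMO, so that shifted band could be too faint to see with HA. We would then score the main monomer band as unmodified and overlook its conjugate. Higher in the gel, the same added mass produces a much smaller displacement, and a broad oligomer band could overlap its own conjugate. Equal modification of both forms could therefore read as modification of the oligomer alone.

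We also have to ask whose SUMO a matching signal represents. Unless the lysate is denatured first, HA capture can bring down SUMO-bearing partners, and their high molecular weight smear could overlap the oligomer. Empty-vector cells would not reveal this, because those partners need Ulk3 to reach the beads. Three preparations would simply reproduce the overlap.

Could the oligomer also give a false negative? It survives reducing SDS, so it may retain enough structure on the membrane to bury SUMO while leaving HA exposed. Our standard establishes only that accessible SUMO can be detected. Masking remains a suspicion, but taking the assembly apart would test it, and brief exposure to loading buffer evidently does not achieve that.

We should replace the matching-band rule with a comparison before and after dissociation. We can split the washed beads, elute one portion briefly, and heat the others in reducing 2× SDS buffer, trying 5, 15, 30 and 60 minutes at 95°C as starting points. Using the mildest treatment that turns nearly all oligomer into recovered monomer, we would look for newly appearing SUMO signal at shifted Ulk3 bands on a long HA exposure. A portion treated with SUMO protease before heating would help confirm that those HA bands are Ulk3 conjugates. I am fairly confident this will be informative if dissociation succeeds, while a persistent oligomer must remain unresolved.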